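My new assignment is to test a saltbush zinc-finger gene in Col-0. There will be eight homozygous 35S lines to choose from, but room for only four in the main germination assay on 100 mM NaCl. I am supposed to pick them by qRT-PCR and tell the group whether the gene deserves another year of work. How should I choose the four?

Most people would rank unstressed seedlings and take the top four. That could leave me with lines that have little transcript when it matters, since salt can strip away much of a 35S transgene's message. Willow SmAP2-17 behaves this way in Col-0, and the loss likely masks its benefit. I cannot assume my gene is exempt.

I will therefore sow all eight lines and wild type for RNA on both 0 and 100 mM NaCl, with three biological replicates, and harvest at 60 hours to match the germination assay. Using salt-stable references, I will compute ΔCt = Ct(transgene) − mean Ct(references), followed by retention = 2^−(ΔCt salt − ΔCt control).

Among lines whose retention is near one, allowing for replicate scatter, I will favor the lowest ΔCt on salt. Should all eight drop, poor germination would settle nothing, and my next step would be an unrelated reporter with the same promoter and terminator. I will advise abandoning the gene only if lines that keep expressing it show no benefit.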